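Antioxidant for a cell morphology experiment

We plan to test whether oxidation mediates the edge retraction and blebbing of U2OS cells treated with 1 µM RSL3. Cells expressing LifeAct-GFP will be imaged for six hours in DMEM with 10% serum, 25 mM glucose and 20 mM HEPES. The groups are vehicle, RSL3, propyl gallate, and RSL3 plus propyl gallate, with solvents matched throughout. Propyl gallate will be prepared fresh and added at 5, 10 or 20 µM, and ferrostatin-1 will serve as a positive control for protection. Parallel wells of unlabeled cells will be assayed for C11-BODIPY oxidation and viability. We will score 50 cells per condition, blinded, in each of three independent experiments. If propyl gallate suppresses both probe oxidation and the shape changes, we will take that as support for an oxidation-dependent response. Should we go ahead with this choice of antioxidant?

Propyl gallate traps the radicals that propagate lipid peroxidation, which suits a challenge with RSL3, since inhibiting GPX4 lets lipid hydroperoxides accumulate. The main question is what else it might do during six hours in your medium.

Gallates can oxidize in DMEM, producing hydrogen peroxide and quinones. That can dominate an experiment at high concentrations, but with fresh compound at 5 to 20 µM, I would expect cells in 10% serum to clear the small amount of peroxide as it forms. Peroxide would also tend to cause blebbing, so it is an unlikely source of false rescue, and your propyl gallate alone group should reveal direct effects on shape. Some compound may bind albumin or be hydrolyzed to gallic acid, which enters membranes less readily. Both would weaken protection, and the dose series and ferrostatin-1 would help you recognize that outcome.

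It can also bind iron, so protection might reflect some chelation alongside radical trapping. That would matter if you were claiming a particular chemical mechanism. Your claim is only that the response depends on oxidation, and suppressing iron-driven peroxidation supports it too. Direct destruction of RSL3 is unlikely, because its chloroacetamide group favors thiols and selenols over dilute phenols at this pH.

On the imaging side, illuminated riboflavin and HEPES can generate peroxide, but your vehicle cells receive the same medium and light, so blebbing from imaging alone would be visible. Measuring C11-BODIPY in unlabeled cells keeps GFP out of the oxidized probe's green channel. An antioxidant could protect the probe better than it protects native lipids, but that alone would not preserve cell shape and viability. Agreement with the chemically unrelated ferrostatin-1 would also make a separate action on the cytoskeleton an unlikely explanation.

Yes, go ahead with propyl gallate as planned. I am fairly confident it is suitable at these doses, and suppression of both readouts would support the conclusion you propose.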